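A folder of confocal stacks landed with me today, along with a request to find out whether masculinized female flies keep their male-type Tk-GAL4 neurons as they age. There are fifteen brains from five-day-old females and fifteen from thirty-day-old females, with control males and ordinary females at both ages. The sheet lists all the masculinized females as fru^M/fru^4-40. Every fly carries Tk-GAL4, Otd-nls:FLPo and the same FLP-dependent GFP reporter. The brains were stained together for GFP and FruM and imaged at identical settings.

Can I take the young females as a fully masculinized baseline for these cells? I could not if they were fru^M/+. Over a wild-type allele, one copy of fru^M specifies the cluster incompletely, although the same single copy over the deficiency gives the full male set. I would also hesitate if the label relied on fru^FLP, which is hypomorphic, or if the two ages carried different second alleles.

Here, though, both ages are fru^M/fru^4-40, and the recombinase lies outside fru. There is no stock to rebuild and no mixed group to split. An ordinary comparison of young and old brains will answer the question.

1. I will code the filenames so that I score without knowing age or sex.
2. I will identify the cells by position, projections and FruM staining, applying the same criteria throughout. Any side with damage at the cluster gets excluded before decoding.
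3. I will count each hemibrain, tallying bright and faint cells separately, and average the two sides so that each fly contributes one value.
4. After decoding, I will check the controls. Young males should show around five or six cells per side, and ordinary females should lack them.
5. I will compare masculinized females and males by two-way ANOVA, with group and age as factors, after checking that the residuals are reasonable. The main figure to report is the difference between old and young females, with its confidence interval.
6. I will repeat the comparison with and without faint cells, and look over the main projections. If old brains are merely dimmer, I should not call that cell death.

Steady counts with a narrow interval will mean that the females keep these neurons through thirty days. If counts drop, the males will show whether the decline is shared by both sexes. I can start scoring this afternoon.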